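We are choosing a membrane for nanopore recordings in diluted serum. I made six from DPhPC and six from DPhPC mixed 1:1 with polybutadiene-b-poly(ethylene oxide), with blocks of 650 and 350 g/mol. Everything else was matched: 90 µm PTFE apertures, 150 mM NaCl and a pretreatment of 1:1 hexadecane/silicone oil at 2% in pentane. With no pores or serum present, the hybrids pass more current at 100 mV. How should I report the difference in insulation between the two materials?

Reporting that the hybrid is the poorer insulator would blame the material for something your pretreatment may have caused. These hybrids are reported to be leaky with hexadecane/silicone oil and tight with plain hexadecane, while DPhPC tolerates both. Matching the oil therefore probably put only one of your groups at a disadvantage.

That evidence is descriptive, with no established magnitude or mechanism, so there is no correction to subtract. Separate the oil from the material experimentally.

1. Set up four groups, pairing each composition with each pretreatment. Allow several independently prepared membranes for every group.
2. Reserve silicone-free chambers and films for the hexadecane groups. Only the pentane evaporates, so breaking and remaking a membrane leaves it resting on the same oil.
3. Treat those apertures with one drop of 4% v/v hexadecane in pentane, and the others with your present mixture. Give each about two minutes to dry.
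4. Introduce buffer, followed by lipid or 1:1 blend at 5 mg/mL in pentane. Take the level below the aperture and back above it, then allow five to ten minutes for equilibration.
5. Confirm by capacitance that each aperture holds a thin membrane and is not plugged with oil.
6. Convert steady currents to leak conductance using G = [I(V) − I(0)]/V. Report every membrane, including those that miss the customary target of under 0.1 nS, or 10 pA at 100 mV.

If only the hybrids with silicone oil stand out, describe an oil incompatibility and compare the materials using the two hexadecane groups. If the hybrids also leak on clean, hexadecane-treated films, silicone cannot be the whole explanation, and the blend deserves investigation.

Take well-sealed membranes forward to the serum tests. Measure pore conductance afresh in the hybrid, since a pore with several oligomeric sizes may preferentially insert in a smaller form.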